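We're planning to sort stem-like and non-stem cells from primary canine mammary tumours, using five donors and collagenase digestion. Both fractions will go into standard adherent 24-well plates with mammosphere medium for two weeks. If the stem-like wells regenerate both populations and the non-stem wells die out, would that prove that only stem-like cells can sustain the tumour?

You would be inferring what cells can do from a single environment, and one designed to favour one side. Cells that fail there may thrive elsewhere, and cells that change there may otherwise stay put. Your medium could thus make a capable non-stem fraction look like a dead end.

Ras-transformed human mammary cells can give exactly your pattern when attached in mammosphere medium: CD44-high/CD24-low cells produce CD44-low/CD24-high cells within two weeks, and sorted non-stem cells die. Yet in supplemented serum medium, both can grow and remain distinct for about a month. The cause is unknown and the picture across labs is mixed, so canine cells need their own test.

Split each fraction between your medium and DMEM:F12 with 10% serum, EGF, insulin and hydrocortisone. Compare viability, markers and morphology after 14 days attached. From mammosphere medium alone, claim at most differentiation capacity under those conditions.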